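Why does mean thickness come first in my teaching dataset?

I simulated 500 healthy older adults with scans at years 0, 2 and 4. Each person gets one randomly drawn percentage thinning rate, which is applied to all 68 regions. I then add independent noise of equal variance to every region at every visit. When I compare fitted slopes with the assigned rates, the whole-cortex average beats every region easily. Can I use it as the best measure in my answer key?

Each simulated person has a single rate shared by all 68 regions, and that settles it. Yes, use the average.

Caution is needed with real adult brains, where regions partly thin at their own rates and some errors affect the whole cortex. There, averaging reduces true slope variance about as much as error, and mean thickness tends to rank near or slightly above the middle. Your generator has no region-specific thinning to lose, so the familiar argument that averaging removes noise applies in full.

Let S be the variance of your assigned rates and E the noise variance, on matching percentage scales. Your scan times have squared deviations from their mean that sum to 8. One region's slope reliability is then S/(S + E/8). The equally weighted average keeps all of S and divides E by 68, giving S/(S + E/544).

Put your chosen variances into those expressions. They should match the squared correlations between fitted and assigned rates, apart from sampling variation. First place is the correct answer for this dataset.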